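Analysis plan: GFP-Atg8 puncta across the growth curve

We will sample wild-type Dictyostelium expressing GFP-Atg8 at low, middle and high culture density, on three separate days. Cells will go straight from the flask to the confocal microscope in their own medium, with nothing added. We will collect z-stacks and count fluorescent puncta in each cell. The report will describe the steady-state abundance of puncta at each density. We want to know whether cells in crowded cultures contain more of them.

Count puncta by one fixed rule at all three densities, using the same imaging settings and detection threshold, with the sample names hidden. Calculate mean puncta per cell for each culture. Compare densities within each day, treating days as the independent repeats, and give the differences with confidence intervals.

Extra preparation would be needed if we were estimating autophagic flux from the puncta that accumulate under a lysosomal inhibitor. In Dictyostelium with this reporter, 1 μM concanamycin B takes about two hours to block flux clearly, and that exposure also mildly changes counts in the atg1 knockout, which cannot form autophagosomes. For such work, one pilots exposure times in both wild type and a knockout carrying the reporter.

Our cells receive no inhibitor, however, and our endpoint is simply how many puncta are present. There is no exposure to limit and no drug response to attribute to autophagy. We will proceed with the wild-type counts as planned and report them as steady-state puncta per cell.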